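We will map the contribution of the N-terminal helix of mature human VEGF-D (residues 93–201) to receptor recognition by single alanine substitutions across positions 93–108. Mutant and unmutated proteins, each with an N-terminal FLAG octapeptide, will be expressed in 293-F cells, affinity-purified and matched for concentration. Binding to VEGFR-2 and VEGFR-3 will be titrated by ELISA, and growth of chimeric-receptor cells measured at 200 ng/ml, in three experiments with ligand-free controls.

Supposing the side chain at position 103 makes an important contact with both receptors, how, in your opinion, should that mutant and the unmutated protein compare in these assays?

A misleading result here would most plausibly come from some property of the purified proteins that neither concentration matching nor ligand-free wells can reveal.

One candidate is the FLAG tag, which is charged and sits next to the helix under study. It could shift absolute affinity, but it is present on both mutant and reference. To conceal an important contact, it would have to replace that contact specifically or abolish binding of the reference protein. A short, flexible peptide about ten residues from position 103 is unlikely to do the former at two receptors, and the latter would be obvious in the titration. Its distance from the substitution also makes unequal anti-FLAG recognition unlikely.

A second is that the substitution could disturb folding or dimerisation, so that equal protein concentrations contain unequal amounts of active ligand. This would imitate a lost contact. However, alanine favours helices, and a receptor-facing side chain lies outside the cystine-knot core, so a large structural defect is unlikely. Normal secretion and size-exclusion behaviour would support the contact interpretation.

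Finally, a single dose in the growth assay could hide reduced potency if it were far above saturation. At 200 ng/ml the dimer is at roughly 5 to 8 nM, which is not an overwhelming excess for mature VEGF-D. A mild defect might be compressed, but loss of an important contact should show, and the ELISA titration provides a separate measure.

The position 103 mutant should therefore bind both VEGFR-2 and VEGFR-3 more weakly than the unmutated protein, with curves shifted to higher concentrations or barely rising within the tested range. It should also support less growth of both chimeric-receptor lines, approaching the ligand-free baseline if the loss is severe. The reductions need not be equal for the two receptors.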